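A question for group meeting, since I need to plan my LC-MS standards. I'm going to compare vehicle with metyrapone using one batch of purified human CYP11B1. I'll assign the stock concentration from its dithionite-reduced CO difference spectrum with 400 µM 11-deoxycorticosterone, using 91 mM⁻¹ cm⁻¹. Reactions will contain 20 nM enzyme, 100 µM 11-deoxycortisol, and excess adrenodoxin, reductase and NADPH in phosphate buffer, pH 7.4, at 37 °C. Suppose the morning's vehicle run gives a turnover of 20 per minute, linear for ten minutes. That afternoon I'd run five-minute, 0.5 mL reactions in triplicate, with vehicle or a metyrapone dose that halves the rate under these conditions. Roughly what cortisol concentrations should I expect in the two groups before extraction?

The direct calculation is 20 nM enzyme multiplied by 20 turnovers per minute for five minutes, giving 2 µM cortisol with vehicle and half that with metyrapone.

The most plausible objection concerns the enzyme concentration. A CO difference spectrum can misstate the active P450 if reduction or CO binding is incomplete, or if the reduced enzyme is unstable. However, the morning turnover is calculated from the same assigned stock concentration used in the afternoon, so any such error cancels. It would affect the reported turnover per enzyme molecule, but the measured production remains 0.4 µM per minute. The deoxycorticosterone is a competing substrate, but it belongs in the spectroscopy aliquot, and any carryover would already be reflected in the morning rate.

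The rate is also unlikely to fall during the incubation. Making 2 µM cortisol consumes only 2% of the substrate, the redox partners and NADPH are in excess, and five minutes lies within the demonstrated linear period. Competition from 100 µM substrate, or tight binding of metyrapone to the enzyme, would matter if the dose came from an inhibition constant measured elsewhere. Here the dose halves the rate under these very conditions, so no correction is needed. Loss of activity between morning and afternoon is possible, but nothing stated suggests it, and the concurrent vehicle group preserves the comparison.

With high confidence, the expected concentrations before extraction are therefore about 2 µM cortisol with vehicle and 1 µM with metyrapone. These correspond to roughly 725 and 360 ng/mL, or 1 and 0.5 nmol per 0.5 mL reaction.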